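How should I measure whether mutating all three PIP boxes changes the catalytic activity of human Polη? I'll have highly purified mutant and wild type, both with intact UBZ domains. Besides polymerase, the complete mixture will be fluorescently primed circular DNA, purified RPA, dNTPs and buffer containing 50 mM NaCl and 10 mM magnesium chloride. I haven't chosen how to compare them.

With a binding mutant, I first ask whether the lost partner will still occupy the substrate, because its presence could make a healthy enzyme look slow. For this mutant, RFC-loaded PCNA lowers extension, probably by crowding the primer end. Monoubiquitinated PCNA does too, as the UBZ needs a PIP box to provide stimulation.

All of that takes a clamp on the DNA, and your mixture contains no PCNA. A direct comparison will therefore report basal activity.

Use equal concentrations of the two proteins, starting near 1 nM polymerase, 1.3 nM template and 360 nM RPA at 30°C. Take several time points up to about 10 minutes, resolve the products on a denaturing gel, and measure the fraction of primers extended. Compare the initial slopes across replicates in the ordinary way.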